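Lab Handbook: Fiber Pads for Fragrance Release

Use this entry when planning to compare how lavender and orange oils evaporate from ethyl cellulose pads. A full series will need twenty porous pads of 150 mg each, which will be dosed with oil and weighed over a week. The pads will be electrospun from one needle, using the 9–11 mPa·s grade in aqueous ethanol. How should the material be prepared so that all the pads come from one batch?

The series needs 3 g of porous fiber, whereas customary feeds of 0.1–1 mL/h give small amounts of solid fiber. Aim for 150 mL/h, which makes about 4 g in ten minutes.

1. Dissolve the polymer at 20% w/w in 8:2 w/w ethanol/water. Add fragrance after spinning, since altered solutions may spin differently.
2. In a fume hood at about 25 °C and 40% humidity, set a 22 G needle 20 cm above the collector, at 15 kV. Point it down, because horizontal spinning leaves pores underdeveloped.
3. Run 1, 30 and 150 mL/h for ten minutes apiece, watching for pump stalls. Carry on if the middle run stutters, because the jet steadies at the top rate.
4. Dry, weigh and examine the fast deposit microscopically, looking for separate, porous, beadless fibers and roughly 80% recovery. Handle it gently, as these thicker fibers are somewhat weaker.
5. If it is wet or fused, verify the recipe and try 100 mL/h before reverting to slow feed. If it passes, cut all twenty pads from it and measure their release.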